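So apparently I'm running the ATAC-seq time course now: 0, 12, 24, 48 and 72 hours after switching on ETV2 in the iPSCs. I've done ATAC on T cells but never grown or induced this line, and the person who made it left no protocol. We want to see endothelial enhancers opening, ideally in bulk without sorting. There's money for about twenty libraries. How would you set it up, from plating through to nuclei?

I'd run five time points from three independent inductions, plus three 72-hour no-dox controls, leaving two spare libraries.

- Pilot 0.5–2 µg/mL dox first. Bulk works if roughly 80% are ETV2-positive at 24 hours and most gain CD144 by 72. Otherwise, check medium and density, then reselect or clone.
- Grow in mTeSR on Matrigel. Seed Accutase-dissociated cells at 100,000 per cm² with 10 µM Y-27632 overnight, then allow a day without it to reach near confluence.
- Collect time zero and switch to plain DMEM/F12 with dox, feeding daily, since insulin can lower purity. This varies between labs, so pilot it against E6 (which contains insulin) with 50 ng/mL VEGF and 20 ng/mL FGF2. Controls get everything except dox, so check they survive.
- Rinse off dead cells and harvest 50,000 at over 90% viability. Lyse three minutes on ice in Omni-ATAC buffer, which reduces mitochondrial reads, then wash and inspect the nuclei.

Tagment immediately, freeze the purified DNA, and amplify all libraries together.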